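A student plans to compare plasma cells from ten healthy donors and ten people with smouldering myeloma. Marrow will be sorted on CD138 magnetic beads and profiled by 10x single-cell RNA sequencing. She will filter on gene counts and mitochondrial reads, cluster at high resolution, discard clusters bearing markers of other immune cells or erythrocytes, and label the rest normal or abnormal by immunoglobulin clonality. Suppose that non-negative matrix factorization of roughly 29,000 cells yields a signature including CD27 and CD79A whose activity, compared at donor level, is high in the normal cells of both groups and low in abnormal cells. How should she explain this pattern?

The thing to follow is CD27 and CD79A RNA, from the marrow to each donor's score. Both normal plasma cells and memory B cells make these transcripts, and bead sorting is imperfect. Any B cells carried over could pass the quality filters and, being polyclonal, be labelled normal, making that group look more B-like.

To get that far, however, they would have to survive your clustering step. B cells express MS4A1 and abundant HLA class II, whereas plasma cells have enormous immunoglobulin output with XBP1 and MZB1. They separate readily at high resolution, and you discard those clusters. A few stragglers or doublets may remain, but high activity across donors in both groups would need a substantial, consistently overlooked population. That is unlikely, particularly as normal plasma cells already express both genes.

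RNA can also leak from broken cells or go uncaptured in the droplets. Ambient RNA reaches normal and abnormal cells in the same sample alike, so it would tend to blur the contrast. Capture losses would have to fall selectively on abnormal cells to create it. The patients' own normal cells share the sorting and library preparation with their abnormal neighbours yet retain the signature, which argues against a processing effect. Finally, your labels come from clonality, so the signature is not simply returning the genes used to define the groups.

I would explain this as a normal plasma cell programme that is reduced or lost in the clonal cells, already at the smouldering stage, while the residual polyclonal cells keep it. That fits the familiar loss of CD27 and B-lineage features in neoplastic plasma cells. Showing the signature in MZB1-positive, MS4A1-negative cells would illustrate the point, although the pattern alone does not establish that its loss drives progression.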